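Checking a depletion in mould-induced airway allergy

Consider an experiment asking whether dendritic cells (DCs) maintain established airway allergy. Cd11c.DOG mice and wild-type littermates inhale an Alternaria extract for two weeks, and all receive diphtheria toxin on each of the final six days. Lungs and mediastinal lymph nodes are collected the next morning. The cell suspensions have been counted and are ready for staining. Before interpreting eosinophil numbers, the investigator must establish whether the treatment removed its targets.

The usual check is to look for fewer MHCII+CD11c+ or CD11b+ DCs, but this can make a successful depletion look like a failure. During repeated dosing in inflamed lung, CD64+ inflammatory DCs can rise above control numbers and completely offset the loss of conventional DCs. Expect little or no fall in either total, and base the verdict on subsets.

1. Add XCR1, CD11b, Mgl2, CD64 and CD26 to the panel. Exclude macrophages with combinations such as MerTK and CD64. Discarding all CD64+ events would remove the expanding DCs.
2. Identify XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then gate Mgl2+ cDC2s. Draw boundaries on inflamed controls, because some inflammatory DCs stain weakly for Mgl2.
3. Plot absolute numbers and proportions beside the totals. For each subset, depletion is 1 − (mean transgenic count / mean control count). The controls are the equally challenged, toxin-treated littermates.
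4. Add the changes in all non-overlapping subsets, including unclassified cells. They must equal the change in the parent gate. Conventional losses balanced by inflammatory gains show masking.
5. Confirm that cDC1s, plasmacytoid DCs and alveolar macrophages fell. Suspect failed depletion if they persist. Interstitial macrophages may remain unchanged.

Report successfully treated animals as having altered DC composition and fewer alveolar macrophages. Allergic responses can weaken even with an unchanged DC total. Measure type 17 responses through T cell IL-17, since toxin alone causes neutrophilia in this strain. Assign functions with Mgl2-DTR, Bdca2-DTR or Batf3-deficient mice, and examine the draining nodes, because untargeted lung subsets may shrink as inflammation eases.

The evidence for masking covers only one strain, lung model and time point. Step 4 tests whether it applies to your experiment. Do not presume it after a single dose, in resting tissue or with another driver.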